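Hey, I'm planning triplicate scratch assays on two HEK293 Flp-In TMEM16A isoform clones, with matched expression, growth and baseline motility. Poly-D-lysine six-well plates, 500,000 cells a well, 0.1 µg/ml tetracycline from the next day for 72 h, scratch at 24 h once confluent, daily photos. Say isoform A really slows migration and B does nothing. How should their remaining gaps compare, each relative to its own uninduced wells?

Suppose I got identical gaps everywhere even though A really slows migration. What could have gone unnoticed? My first thought is that HEK293 cells keep dividing during the 48 hours after scratching, so growth could fill the gap in every well. Matched growth stops that from creating a difference between clones, but it could still dilute one. To erase the effect, though, division would have to drive nearly all the closure. Cells still have to spread and move into the bare area, so I'd expect a smaller contrast in the same direction, especially in the first day's photos.

Then I wonder whether induced and uninduced wells would really differ. Tetracycline in serum could switch on the controls, but it would have to induce them substantially to hide the effect, and ordinary leak is far below full induction. Tetracycline also decays in medium, but 0.1 µg/ml is a normal inducing dose, the cells get a day to make the channel before scratching, and the protein won't vanish immediately. I'd just include it in the medium that goes back on after washing away the debris.

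Finally, the tip could scrape off some poly-D-lysine or lift the edge of the sheet. That would have to happen preferentially in induced A wells to mimic an isoform effect. With the same coating and handling throughout, it should mostly add scatter, and lifted sheets would show in the photos.

So I expect induced A to retain a larger fraction of its starting gap than uninduced A, giving an induced-to-uninduced ratio above one, while B's ratio stays near one. The comparison should be informative at 24 hours after scratching, and at 48 hours if the control gaps are still open. The difference in closure may somewhat understate the true slowing of migration because division contributes too.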